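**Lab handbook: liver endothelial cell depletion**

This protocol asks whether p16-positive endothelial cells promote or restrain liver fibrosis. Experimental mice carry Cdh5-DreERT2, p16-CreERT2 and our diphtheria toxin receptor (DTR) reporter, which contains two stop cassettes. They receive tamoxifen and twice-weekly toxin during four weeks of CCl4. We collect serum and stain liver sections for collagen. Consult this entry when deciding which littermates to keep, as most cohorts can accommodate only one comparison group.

1. **Keep Cdh5-DreERT2 plus DTR littermates as controls, and give them both tamoxifen and toxin.** Dre deletes its cassette across the endothelium. If the other cassette leaks slightly, repeated toxin can damage that large population and cause fibrosis without Cre. Controls lacking Dre match the p16 knock-in but miss this damage, which could make the target cells seem protective.

2. **Check the ranking whenever drivers change.** For each driver alone, identify the cells left with one stop and multiply population size × fraction recombined × probability of lethal leak. When leak is unknown, cover the biggest population. Brief dosing, similarly sized populations or a construct proven functionally tight may alter the priority.

3. **Add groups when space permits.** Mice with p16-CreERT2 plus DTR cover leak through the other cassette. Mice with both drivers and no DTR cover effects independent of the receptor.

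4. **Run a pilot without CCl4.** Put Dre plus DTR mice through the full schedule, including tamoxifen, with and without toxin. Measure ALT, cell death and collagen. This precaution rests on slender evidence from a hepatocyte driver, and leak remains unconfirmed, so our line needs its own test. Fluorescence is no substitute, since undetectably low expression can still make cells sensitive.

5. **Adopt the shortest course that depletes the target with little background.** Damage may build with each dose, so revalidate any extension past four weeks. Replace the system if background nears the anticipated effect.

6. **Treat every main-study group on one calendar.** Match CCl4, tamoxifen and toxin exactly. A control missing either drug cannot reveal the artifact.

7. **Record collagen by zone and in total.** CCl4 chiefly injures zone 3. Suspect off-target injury if fibrosis in zones 1 and 2 appears only in animals with both Dre and DTR.

8. **State what remains unmatched.** The single control does not account for the p16 knock-in or Cre activity, and readers need to know that.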